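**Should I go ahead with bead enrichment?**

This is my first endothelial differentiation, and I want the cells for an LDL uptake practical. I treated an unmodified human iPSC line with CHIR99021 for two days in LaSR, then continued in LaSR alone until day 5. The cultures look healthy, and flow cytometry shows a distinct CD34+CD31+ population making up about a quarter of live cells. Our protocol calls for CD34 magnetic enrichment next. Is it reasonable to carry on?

**Best answer:** Carry on. Modest purity in LaSR is a warning when stem cells are being converted directly with doxycycline-inducible ETV2. There, dense cultures in plain, insulin-free DMEM/F12 can do much better, though reports are mixed and you would need to test both media yourself.

Your line is unmodified, and CHIR99021 takes it through mesoderm. LaSR suits that route, which normally produces a mixture requiring enrichment. Keep your medium, collect the CD34+ cells and expand them. Confirm CD31 and CD144 staining before using them in the practical.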